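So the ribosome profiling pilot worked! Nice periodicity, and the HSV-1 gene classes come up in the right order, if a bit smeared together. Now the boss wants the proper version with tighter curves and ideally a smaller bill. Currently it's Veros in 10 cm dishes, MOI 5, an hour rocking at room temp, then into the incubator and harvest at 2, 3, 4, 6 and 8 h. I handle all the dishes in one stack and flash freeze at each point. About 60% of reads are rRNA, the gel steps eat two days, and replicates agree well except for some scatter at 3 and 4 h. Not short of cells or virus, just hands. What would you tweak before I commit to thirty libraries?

I'd tighten the infection first, by piloting 39°C and MOI 20. Room temperature adsorption lets some virus get ahead, but even with synchronised entry, cells start expressing hours apart. Much of that spread seems to arise in the nucleus, so an acid wash is unlikely to fix it. In Veros, the extra warmth narrows onset most, and more virus helps even though MOI 5 infects nearly every cell.

Bind for an hour at 4°C, wash cold, then shift quickly to 39°C, call that zero and hold it there. Check the temperature in a dummy dish. Treat time-matched mocks identically, because cooling briefly perturbs translation and heat alters host expression. If you need normal host translation, stay at 37°C and accept more smear.

Break up the stack as well. Middle dishes warm slowly, which could explain the scatter at 3 and 4 h. Spread them on a prewarmed shelf, and stagger starts by five minutes so you can freeze each on time.

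For the bill, design biotinylated depletion oligos against the most abundant rRNA fragments in your pilot. Going from 60% to 30% rRNA would give the same useful depth with about 40% less sequencing. A commercial kit saves design work, but check it suits short footprints.

To save hands, use barcoded linkers with UMIs and pool after ligation, so thirty samples become a few tubes for the later gels. Balance time points across pools, and keep your digestion and initial size selection, since the periodicity is good.

Before committing, compare the old infection with the new one at both 37°C and 39°C by RT-qPCR for ICP27, TK and gC. The gain is uncertain for native genes, especially late ones, and some overlap is biological. Test depletion on leftover pilot material too. On the day, freeze spare dishes and save lysate for matched RNA-seq.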